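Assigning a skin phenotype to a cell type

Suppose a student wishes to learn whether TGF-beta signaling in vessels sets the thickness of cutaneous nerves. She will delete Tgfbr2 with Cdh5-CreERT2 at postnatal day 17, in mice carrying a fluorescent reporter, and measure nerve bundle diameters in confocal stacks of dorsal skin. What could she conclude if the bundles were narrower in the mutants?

She could conclude that normal bundle thickness requires Tgfbr2 in Cdh5-expressing cells. In dorsal skin these include the perineurium, the sheath around nerve bundles, and the driver recombines there too. Calling the knockout endothelial could therefore credit vessels with a defect arising in the nerve's own covering.

To narrow the attribution, she should sort reporter-positive cells from mutant and gene-intact animals. Perineurial cells lack Pecam1 and express Krt19, Slc2a1, Itgb4 and Perp. The deciding question is whether they, or any labeled Schwann or mural cells, normally express Tgfbr2 and lose it after induction.

Where both vessel and sheath lose an expressed gene, a second driver is necessary. Krt19-CreERT offers one test of the sheath because it spares skin vessels, although it also targets hair follicles and labels too sparsely for a negative result to exclude a role.

If the labeled non-endothelial populations never express Tgfbr2 or demonstrably keep it, she should report an endothelial requirement. Otherwise, she should repeat the diameter measurements with an endothelial driver shown to leave those populations intact.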